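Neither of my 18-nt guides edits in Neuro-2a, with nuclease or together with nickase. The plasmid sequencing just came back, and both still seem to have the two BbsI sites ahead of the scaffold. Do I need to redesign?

No, these are almost certainly empty vectors. Successful insertion removes both BbsI sites, so your guides haven't been tested yet. Confirm that the spacer is absent from the reads, then reclone with these causes in mind.

1. Incomplete digestion is likeliest, since BbsI loses activity in storage. Cut 1 µg of vector with fresh enzyme for one to two hours at 37°C, check it beside uncut plasmid, and gel purify the linear band.
2. The oligos may have the wrong overhangs. Check both against your vector's protocol, including orientation, and make sure you left out the PAM.
3. Annealing or ligation may have failed. Heat the oligos at 10 µM each to 95°C for five minutes, cool slowly, dilute 1:200 and ligate 1 µl with 50 ng of vector in fresh buffer. Dephosphorylated vector needs phosphorylated oligos.

Include a no-insert ligation. Many colonies on both plates indicate vector background, while few on either point to the oligos, ligation or competent cells. A brief BbsI digest after ligation removes most empty vector, provided your guides lack the site. Sequence three colonies per guide from U6 before transfecting.

Guides of 18 nt often work with ordinary Cas9, but use 20 nt if your final editor is a high-fidelity nuclease or you are reordering anyway. For nicking, test the recloned pair directly before lengthening either guide, since one that is weak with the nuclease may still work with a strong partner.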